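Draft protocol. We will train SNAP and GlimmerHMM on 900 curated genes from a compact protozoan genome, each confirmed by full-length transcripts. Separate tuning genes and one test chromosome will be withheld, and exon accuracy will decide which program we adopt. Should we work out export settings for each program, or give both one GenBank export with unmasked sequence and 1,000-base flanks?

Comments. Faulty gene models are the usual worry, but transcript confirmation answers that. More important is that the second option imposes one default on two different tools, which handicaps whichever it suits less. Stem-cell-derived lung cells suffer this way when grown with the fibroblasts that primary cells need: they lose identity markers and seem a poorer match than they are.

Here SNAP is the likely loser. For unknown reasons, and on thin evidence, its exon scores can be ten points lower with 1,000-base flanks than with 250, while GlimmerHMM's hardly move. Since flank length can count for as much as gene number, take the first option.

1. Export the same genes with flanks of 250, 500 and 1,000 bases.
2. Train both programs on all three.
3. Pick each program's length on the tuning genes.
4. Compare the two chosen models once on the test chromosome.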